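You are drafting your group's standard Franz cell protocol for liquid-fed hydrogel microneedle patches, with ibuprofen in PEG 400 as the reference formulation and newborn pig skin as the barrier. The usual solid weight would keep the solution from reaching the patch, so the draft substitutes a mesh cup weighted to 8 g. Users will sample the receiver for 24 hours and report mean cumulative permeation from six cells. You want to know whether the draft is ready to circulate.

Which step most needs attention?

The mesh cup does. Under this loose weight, some cells deliver well and others deliver nothing, their needles displaced and unswollen, having probably come out before swelling. PEG 400 neither swells the hydrogel nor carries much drug across skin unaided, so the mean can make a deliverable compound look poor and erratic.

What assembly could replace it?

Insert the array and place a 0.5 mm steel spacer ring around it to allow swelling. Add a steel grid 28 mm across and 0.5 mm thick, with about 60 mm² open. Clamp it between donor chamber and skin, then add 1 mL of formulation. Most arrays remain seated at 24 hours. This is one serviceable option; an adhesive foam border also avoids the zeros, but covers some backing.

What must happen before circulation?

Run several cups and several grids with identical insertion, checking for embedded needles on dismantling. Keep the cup if every array stays embedded; otherwise specify the grid if it holds more reliably. In either version, require inspection of every cell, and record zeros from loose arrays as assembly failures.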